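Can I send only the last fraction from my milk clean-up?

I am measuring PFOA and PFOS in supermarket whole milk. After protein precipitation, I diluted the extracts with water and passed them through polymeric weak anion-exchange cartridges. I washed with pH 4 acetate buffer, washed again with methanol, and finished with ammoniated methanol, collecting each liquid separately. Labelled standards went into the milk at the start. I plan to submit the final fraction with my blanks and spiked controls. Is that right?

Yes, send the ammoniated methanol.

An organic wash becomes a concern when the sorbent is magnetite coated in primary-secondary amine, known as Fe3O4-PSA. Those particles can release long-chain PFAS into organic solvent without any base, so an acetone wash may carry off most of the analytes and becomes the fraction to analyse.

You used weak anion-exchange cartridges. Their amine groups remain positively charged after the acetate buffer and hold PFOA and PFOS while methanol removes neutral material. Ammonia then takes away that charge and releases the acids. Your last fraction is where they belong, and there is no reason to pay for analysis of the washes.

Concentrate the eluate under nitrogen, make it up in the solvent your laboratory requests, and transfer it to polypropylene vials without PTFE liners. Include the blanks and spiked controls as planned, and have the results calculated against your labelled standards. Apply the ordinary acceptance checks, looking for clean blanks, corrected recoveries of 70–120% and relative standard deviations below 20%.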